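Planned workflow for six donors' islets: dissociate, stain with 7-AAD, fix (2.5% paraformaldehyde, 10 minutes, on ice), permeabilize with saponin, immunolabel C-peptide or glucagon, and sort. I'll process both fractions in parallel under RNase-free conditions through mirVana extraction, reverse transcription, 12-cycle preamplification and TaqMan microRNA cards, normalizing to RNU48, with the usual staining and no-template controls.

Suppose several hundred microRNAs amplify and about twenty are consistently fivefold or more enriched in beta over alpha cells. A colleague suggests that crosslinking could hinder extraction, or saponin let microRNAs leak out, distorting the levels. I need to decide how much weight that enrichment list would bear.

Let's follow a microRNA through the tubes, remembering that a false hit needs something that treats beta and alpha cells differently. Paraformaldehyde can tether RNA to protein, and mirVana extraction won't reverse that, so we may lose yield. But ten minutes on ice is light fixation, and we compare each sequence with itself in identically fixed cells. Saponin opens cholesterol-rich membranes, so some cytoplasmic microRNA could escape while nucleolar RNU48 stays behind. However, mature microRNAs are mostly bound to Argonaute, which fixation helps retain.

How unequal would those losses need to be? If we recovered half of a microRNA from beta cells, we would have to recover only a tenth from alpha cells, donor after donor. That is implausible for two similar endocrine cell types. A general difference in leakage, RNU48 recovery or RNase carried in with one antibody would also shift the whole profile, whereas we have twenty standing out from several hundred.

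Then we have 7-AAD, which binds DNA noncovalently and can redistribute after permeabilization, blurring the dead-cell gate. Some damaged cells might get through, but they contribute little RNA and still have to pass the hormone gate. We would expect them to add noise, with little power to create consistent fivefold differences.

So we can put substantial weight on the list as real beta-over-alpha enrichment, and run the workflow as planned. Your colleague's mechanisms mainly affect yield and comparisons between different microRNAs, and largely cancel in these ratios. In the same data, we should see most microRNAs near a ratio of one and the hits comfortably detected in beta cells. Exact fold values deserve less weight where the alpha signal approaches the detection limit.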